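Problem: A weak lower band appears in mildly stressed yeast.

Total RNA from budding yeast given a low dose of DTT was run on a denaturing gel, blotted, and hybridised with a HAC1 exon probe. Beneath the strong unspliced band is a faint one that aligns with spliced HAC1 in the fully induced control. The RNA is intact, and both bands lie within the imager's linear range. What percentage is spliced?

Action: Quantify the bands normally. Subtract local lane background, then calculate 100 × S / (S + U) from the spliced and unspliced intensities, and repeat with independent cultures.

Faint spliced-size products need extra care when they come from PCR across the double hairpin of plant bZIP60. Unspliced template can generate them during amplification, so the signal from a parallel genomic DNA reaction must be subtracted. A northern blot detects the RNA directly, without any amplification. That artifact cannot form here, and no genomic DNA correction is needed.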